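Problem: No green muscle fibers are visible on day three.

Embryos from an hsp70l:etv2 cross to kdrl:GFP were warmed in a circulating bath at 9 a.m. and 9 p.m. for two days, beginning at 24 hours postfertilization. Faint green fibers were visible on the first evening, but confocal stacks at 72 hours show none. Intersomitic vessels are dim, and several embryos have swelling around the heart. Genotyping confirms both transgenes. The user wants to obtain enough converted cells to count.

Cut back to one shock of 30 minutes at 38.5°C, given at 24 hours. Etv2 is normally transient, and four inductions at this spacing can remove the ectopic response, dim native vessels and cause edema. Adding more is unlikely to help, even though kdrl is a direct target. The transcript outlasts the 12-hour gap, and fast muscle is competent only at about 22 to 30 hours.

To verify the cause, divide one clutch among one, two and four shocks, keeping the starting age and 72-hour endpoint fixed. Heat siblings without inducible etv2 alongside them. Expect green fibers after one or two shocks, essentially none after four, and normal siblings. If one shock fails, check staging, Etv2 induction and GFP onset at about eight hours.

The evidence is qualitative and the mechanism unsettled, so use tracking, apoptosis staining and later imaging before concluding that cells died. Confirm conversion with a lineage label and perfusion.

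For cultured human cells, also test several days of continuous ETV2, with and without withdrawal, because they can convert while it remains on.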